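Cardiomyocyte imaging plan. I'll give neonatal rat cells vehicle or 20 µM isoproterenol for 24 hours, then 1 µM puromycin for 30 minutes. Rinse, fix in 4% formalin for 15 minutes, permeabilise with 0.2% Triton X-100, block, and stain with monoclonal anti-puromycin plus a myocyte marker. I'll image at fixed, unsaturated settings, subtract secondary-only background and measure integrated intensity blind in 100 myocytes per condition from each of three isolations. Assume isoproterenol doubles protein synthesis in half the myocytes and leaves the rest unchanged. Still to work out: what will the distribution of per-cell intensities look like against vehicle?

A short, low-dose puromycin pulse tags nascent chains roughly in proportion to translation, so integrated intensity should track synthesis per cell. The question is whether anything else differs between the groups enough to distort that.

One concern is signal unrelated to translation, which secondary-only subtraction would miss if it came from puromycin sticking or the primary antibody binding unlabelled protein. Puromycin is attached covalently by the ribosome, while free drug is largely washed away, and the monoclonal normally gives little staining without it. Even a residual background of 10% of the vehicle signal would only reduce a doubling to about 1.9-fold. It would have to rival the specific signal to obscure the response, which is unlikely. A well without puromycin would confirm that the antibody background is low.

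Isoproterenol also enlarges myocytes, so background does not cancel exactly: bigger cells contribute more of it. Subtracting per pixel over each cell's area handles most of this. The extra synthesis in a larger cell is real signal, and integrated intensity properly retains it, provided the whole cell depth is captured.

Natural variation matters more for the shape. Myocytes differ in size, nuclear number and activity, plausibly giving a coefficient of variation of roughly 30 to 50%. On a log scale, two equal populations form separate peaks only if their separation exceeds about two standard deviations. A doubling meets that condition only when variation is below about 35%.

The treated distribution should therefore be an equal mixture of the vehicle distribution and a copy at twice the intensity, with a mean about 1.5 times vehicle. It will be wider, most likely showing a high-intensity shoulder or overlapping humps, with distinct peaks only if vehicle cells are fairly uniform. Normalising to each isolation's vehicle median and plotting log intensity will show this best, and an absent valley would not mean that every cell responded.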